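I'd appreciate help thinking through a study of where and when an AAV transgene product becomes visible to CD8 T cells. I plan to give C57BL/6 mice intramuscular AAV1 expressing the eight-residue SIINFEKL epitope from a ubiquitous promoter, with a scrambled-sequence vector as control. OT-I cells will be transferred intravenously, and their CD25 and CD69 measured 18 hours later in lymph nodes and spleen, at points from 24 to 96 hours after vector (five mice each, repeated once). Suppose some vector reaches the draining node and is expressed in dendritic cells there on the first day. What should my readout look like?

Let's start with the clock. A transfer at 24 hours is read at 42 hours, so dendritic cells expressing the epitope on day one have ample time to load H-2Kb and engage arriving OT-I cells.

Could the minimal peptide make this artificially early? It skips proteasomal cleavage and may give more complexes per cell, and our scrambled control does not cancel that advantage. But newly made full-length proteins also yield peptides within hours, so the difference is probably small against an 18-hour window. It matters more when we generalise about magnitude or route, since short peptides are poorly cross-presented.

We should also ask whether inflammation could raise CD69 without antigen. It can, but a dose-matched scrambled vector shares the capsid, injection and nearly all the DNA, so that background should largely cancel. CD25 adds specificity.

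We should therefore see CD69 and CD25 clearly above control on OT-I cells in the draining node from the first transfer, with CD69 leading. Distant nodes and spleen should initially remain near control, responding later if enough vector spreads. Since each transfer supplies fresh cells, continued positivity through 96 hours means continued presentation. Identifying dendritic cells as the presenters would require sorting them or blocking their expression.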